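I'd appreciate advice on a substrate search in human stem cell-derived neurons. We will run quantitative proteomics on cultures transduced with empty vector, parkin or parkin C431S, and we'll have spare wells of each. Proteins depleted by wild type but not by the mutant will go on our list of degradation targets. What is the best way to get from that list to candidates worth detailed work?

Use the spare wells for RNA sequencing. Your filter could collect transcriptional targets along with substrates, because parkin is also a repressor and C431S can compromise that role. This hasn't been established in neurons, so decide gene by gene.

Retain the mutant comparison for hits whose mRNA is unaffected by wild type or equally reduced by both constructs. Leave hits with no usable RNA measurement unassigned.

For hits that the mutant represses less well, first try moving active parkin toward the cytosol. Express wild type with an N-terminal nuclear export signal by lentivirus, and verify the shift with imaging and nuclear and cytoplasmic fractions. This construct may accumulate poorly, which could mimic an effect of export, so bring ordinary wild type down to the same protein level before remeasuring the hits.

Where matched wild type lowers transcript and protein but the fusion lowers neither, queue the gene for promoter occupancy and a reporter with the binding site removed. Where the fusion depletes protein without depleting transcript, prioritize the candidate for ubiquitination and half-life measurements.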